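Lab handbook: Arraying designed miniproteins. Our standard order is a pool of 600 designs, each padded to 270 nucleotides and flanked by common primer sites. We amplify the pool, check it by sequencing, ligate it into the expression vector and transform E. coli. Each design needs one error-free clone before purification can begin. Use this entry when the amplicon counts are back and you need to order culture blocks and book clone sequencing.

An order based on the amplicon counts can promise far more designs than the plates will deliver. Cloning can make a balanced pool very uneven despite identical lengths and ends, leaving that forecast roughly 10 to 45 percentage points too high. Allow for getting only half the designs until you have completed step 2, which matters most.

1. Estimate independent transformants from a dilution plate, and aim for many times your intended pick. Keep liquid outgrowth brief, since dividing cells add colonies but no new designs.

2. Scrape representative plates holding many more colonies than you will pick, and sequence the plasmids with minimal amplification. Reserve other plates from that transformation for picking. This measures the population you will actually draw from.

3. Downsample the amplicon and plasmid reads to equal totals so that their noise is comparable. Poor correlation, absent designs and a rise in the Gini coefficient, a measure of inequality, reveal skew.

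4. Sequence a few dozen clones individually. Estimate u, the fraction of picks that are pure and readable, and q, the fraction of those that are error-free. So few clones cannot establish coverage.

5. For N picks, average 1 − (1 − u·p·q)^N over all 600 designs, using each design's frequency in the scrape as p. Enter undetected designs as zeros, because omitting them inflates expected recovery.

6. Choose the N that meets your target. If the curve flattens short of it, reclone independently or reorder the missing designs as a smaller pool. Even tripling the pick does little for severely depleted designs.

7. Pick in batches and plot distinct perfect designs against picks, so that you can revise an optimistic forecast early. Stop once a new design costs more to find than to remake.

The size of the loss rests on limited evidence, and its cause is unsettled. Some pools clone evenly, so let your own scrape decide.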